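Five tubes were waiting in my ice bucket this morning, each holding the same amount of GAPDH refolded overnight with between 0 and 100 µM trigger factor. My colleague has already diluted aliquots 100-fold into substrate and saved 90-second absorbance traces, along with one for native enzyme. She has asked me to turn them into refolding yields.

The top sample still contains 1 µM trigger factor after dilution, enough to keep recapturing nearly folded subunits and delay their assembly. That lag can exceed ten minutes, so these short traces would increasingly understate recovery as chaperone rises. I will rerun the assays with ample substrate until their slopes stop climbing, provisionally allowing an hour. Then I will fit each curve's steepest sustained straight portion, divide by the corresponding native slope after subtracting the blank from both, and multiply by 100. That also counts the subunits that only needed partners.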